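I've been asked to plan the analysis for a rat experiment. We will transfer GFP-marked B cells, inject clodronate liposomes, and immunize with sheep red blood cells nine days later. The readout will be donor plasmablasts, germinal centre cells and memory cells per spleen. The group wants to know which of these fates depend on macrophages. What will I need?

I'll need each spleen's B cell total, or an overall loss could look like three failed responses. CD4-depleted mice given clodronate eight days ahead of sporozoites end up with far fewer splenic B cells, and among donor subsets only plasmablasts drop beyond that. Labs' findings vary, and rats may differ, so I'll start by bead-counting B cells in treated and empty-liposome animals and reporting both. If treatment lowers them, I'll calculate 100 × donor subset count ÷ total B cells for each rat before judging any fate impaired.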